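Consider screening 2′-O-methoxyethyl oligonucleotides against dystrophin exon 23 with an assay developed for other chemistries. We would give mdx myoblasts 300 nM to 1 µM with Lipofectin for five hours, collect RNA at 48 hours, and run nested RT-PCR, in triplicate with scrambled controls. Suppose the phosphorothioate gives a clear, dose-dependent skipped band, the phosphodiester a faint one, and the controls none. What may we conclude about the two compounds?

The natural reading is that both compounds induce exon 23 skipping and that the phosphorothioate is the more effective. Its band strengthens with dose, and the blank scrambled controls argue against spontaneous skipping or a general effect of transfection.

We might wonder whether a 48-hour harvest, borrowed from other chemistries, misses the peak for these compounds. To mislead us seriously, it would have to fall after a strong response had almost vanished, or before one had begun. Lipofectin delivers the oligonucleotides within hours, they act on newly made pre-mRNA, and the skipped message persists for some time afterwards. The methoxyethyl modification also protects both backbones against nucleases, so we have little reason to expect a radically different schedule. Indeed, the clear phosphorothioate band tells us that we are sampling within a useful window. The phosphodiester may fade sooner, but poorer persistence would be part of the performance we are screening for. Missing the exact peak could understate either compound's maximum without invalidating the comparison at two days.

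The straightforward reading therefore holds. Provided the triplicates agree, we conclude that the phosphorothioate produces sequence-specific, dose-dependent skipping, and that the phosphodiester is weakly active under the same conditions. Because nested PCR is only semiquantitative, we report this as a ranking without a fold difference, and we take the phosphorothioate forward.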